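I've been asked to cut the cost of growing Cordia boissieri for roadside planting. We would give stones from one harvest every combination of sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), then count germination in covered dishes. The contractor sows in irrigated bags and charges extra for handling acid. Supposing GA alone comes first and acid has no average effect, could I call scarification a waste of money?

I'd be ranking different treatments in one environment and spending the money in another. A shared environment flatters whatever is best adapted to it. Newborn mouse pituitary cells, for instance, look ordinary at forming organoids in medium designed for adult cells, yet far outperform adults in a leaner one.

My dish could be that adult medium. In this species GA alone does well in dishes but little better than nothing outdoors, where the triple treatment brings up about half the seed. Possibly watering washes GA away before enough crosses an unscarified stone. The evidence is from one site, but my saving could cost most of the crop.

I could conclude only that GA wins in dishes. Before removing acid or IBA from the budget, I'll sow the contractor's bags with untreated seed, each single treatment, acid plus GA, and all three, about 70 seeds apiece. After at least two months of normal irrigation, I'll compare cost per live seedling.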